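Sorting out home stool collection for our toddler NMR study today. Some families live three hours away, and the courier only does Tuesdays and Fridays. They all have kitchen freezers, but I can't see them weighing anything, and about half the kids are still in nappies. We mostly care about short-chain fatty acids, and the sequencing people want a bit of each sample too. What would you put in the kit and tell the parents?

I'd have parents freeze plain stool immediately and do the weighing in the lab. A few days in a kitchen freezer is fine, whereas warm stool keeps fermenting and changes the fatty acids.

Pack two labelled scoop tubes (one for NMR, one for sequencing), gloves, nappy and potty liners, zip bags with absorbent pads, a record card, and an insulated UN3373 shipper with gel packs. Tell parents:

1. Freeze the gel packs when the kit arrives.
2. Line the nappy or potty, and skip creams that day.
3. Collect promptly, avoiding urine, wipes and overnight nappies. If it has soaked in, try another day.
4. Put a grape-sized lump in each tube, cap tightly, bag and freeze within 15 minutes, at the back of the freezer.
5. Note the times passed and frozen, consistency and any recent antibiotics.
6. Pack the tubes between the gel packs only when the courier arrives.

Record whether samples arrive frozen, then store at −80 °C. Test the longest route with a temperature logger first, and run a blank extract of the liners and tubes.

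If that parcel thaws, use dry ice or switch everyone to preweighed tubes of 95% ethanol, accepting large solvent peaks and a childproofing job. The sequencing tube can contain a DNA stabiliser if that team prefers, but keep it out of the NMR portion.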